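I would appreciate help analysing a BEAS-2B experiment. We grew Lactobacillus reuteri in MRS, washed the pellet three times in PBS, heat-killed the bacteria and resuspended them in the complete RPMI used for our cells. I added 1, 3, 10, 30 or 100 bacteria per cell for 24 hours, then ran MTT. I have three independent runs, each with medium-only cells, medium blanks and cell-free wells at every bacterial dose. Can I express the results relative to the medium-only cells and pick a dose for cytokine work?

Yes, the medium-only cells are the right reference.

With material grown in MRS, the thing to check is how much broth reaches the cells. When culture supernatant is added directly, a few percent of MRS can halve the BEAS-2B signal unaided, and doses have to be set from a titration of sterile broth. Your bacteria were washed three times and taken up in complete RPMI. The broth went out with the washes, and your vehicle is the same medium your control cells received. An MRS series would describe an exposure these cells never had.

Go ahead with the standard analysis.

1. Inspect the cell-free wells. If the bacterial suspension adds absorbance, use the blank for that particular dose. Otherwise, the medium blank will serve throughout.
2. Average the technical replicates for each condition within each run.
3. Calculate viability as 100 × (treated − its blank)/(untreated − medium blank), using controls from the same plate.
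4. Plot viability against bacteria per cell on a logarithmic axis. Show all three runs and their mean, treating the runs as your independent replicates.
5. Mark any dose that lowers viability by 30% or more as cytotoxic. Fit an IC50 only if the response actually crosses 50%. If it stays above that, report that the IC50 was not reached at 100 bacteria per cell.
6. For the cytokine work, choose the highest dose that consistently leaves viability near normal, for example at 90% or above, and include one lower dose.

Keep the seeding density, serum and exposure time the same in the follow-up. MTT reports metabolic activity, so also look at the monolayers under the microscope. A reproducible decline with dose can reasonably be attributed to the heat-killed preparation.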